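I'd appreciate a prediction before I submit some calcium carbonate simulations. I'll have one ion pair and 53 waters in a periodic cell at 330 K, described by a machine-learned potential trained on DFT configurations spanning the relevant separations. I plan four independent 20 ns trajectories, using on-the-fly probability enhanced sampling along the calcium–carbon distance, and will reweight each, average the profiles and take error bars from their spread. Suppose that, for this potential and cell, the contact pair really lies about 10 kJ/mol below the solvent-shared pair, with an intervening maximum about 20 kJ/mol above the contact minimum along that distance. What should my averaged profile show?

Let's ask what separates our calculation from the true profile. The potential, cell and temperature are the same on both sides, so DFT errors and finite-size effects cannot create a discrepancy. What differs is that we add a bias and sample for a finite time.

Could the bias move the ions faster than the water can adjust? Reweighting removes the bias, but it cannot supply solvent configurations we never visited, and four runs could share that error while agreeing nicely. For this to matter, the solvent rearrangements would have to take nanoseconds, or the bias would have to keep changing rapidly. Water reorients in picoseconds, and exchange around calcium takes roughly tens to hundreds of picoseconds. Each run is therefore around a hundred or more exchange times long, and this method's bias becomes nearly static early on. The 20 kJ/mol barrier is only about 7 kT at 330 K, so with the bias barrier parameter comfortably above that, we expect many crossings. Discarding the initial transient should leave little lag error.

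We also need the same definition on both sides. A raw distance distribution includes the spherical volume factor, whereas a corrected potential of mean force removes it. Between roughly 3 and 5 Å, that amounts to 2RT ln(5/3), or about 3 kJ/mol, and it would not cancel on averaging. This is just bookkeeping, so we use one convention and align all four profiles at the same reference.

Our averaged profile should reproduce the underlying one, with the contact minimum about 10 kJ/mol below the solvent-shared minimum and a maximum about 20 kJ/mol above contact, hence about 10 kJ/mol above solvent-shared. As a rough estimate, the runs should agree within 1–2 kJ/mol, with a somewhat smaller error on their mean.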